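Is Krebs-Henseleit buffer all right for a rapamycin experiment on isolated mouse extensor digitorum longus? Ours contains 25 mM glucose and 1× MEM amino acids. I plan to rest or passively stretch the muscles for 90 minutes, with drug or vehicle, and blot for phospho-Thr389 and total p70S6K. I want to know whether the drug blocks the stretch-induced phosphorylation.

Yes, your buffer suits this experiment. The medium becomes a concern when the endpoint is protein synthesis, because stretching this muscle in supplemented Krebs-Henseleit activates mTOR without a detectable gain in synthesis, whereas high-glucose DMEM gives both responses. Your endpoint is Thr389 phosphorylation, which does rise in the buffer and depends on mTOR. Testing whether a drug blocks it requires no change in synthesis. Run your four groups as planned, normalize the phosphorylated signal to total p70S6K, and compare the stretch response with and without rapamycin.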